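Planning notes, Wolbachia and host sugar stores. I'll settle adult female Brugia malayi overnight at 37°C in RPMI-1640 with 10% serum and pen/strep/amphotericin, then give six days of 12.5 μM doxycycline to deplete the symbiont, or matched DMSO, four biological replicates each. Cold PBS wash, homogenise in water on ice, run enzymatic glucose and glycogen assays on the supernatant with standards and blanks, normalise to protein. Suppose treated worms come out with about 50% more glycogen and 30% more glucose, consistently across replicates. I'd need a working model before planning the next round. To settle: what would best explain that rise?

Doxycycline blocks bacterial translation, so over six days Wolbachia should stop growing and decline. The symbiont has an incomplete glycolytic pathway and probably relies on the worm for pyruvate and related intermediates. The worm supplies those from glucose and banks its surplus as glycogen, so removing a consumer should leave more of both.

Could doxycycline do this through the worm's own mitochondria? At roughly 6 μg/ml, some inhibition of mitochondrial translation is plausible. However, adult Brugia get much of their ATP by fermenting glucose to lactate, and any respiratory shortfall should increase that demand and draw glycogen down. To raise stores instead, the drug would more likely have to make the worms generally sluggish, which I'd notice in the wells. That makes it a weaker explanation for this rise than loss of the symbiont.

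My working model is therefore that Wolbachia draws on host glycolysis, and depleting it lowers carbohydrate demand while uptake from the glucose-rich medium continues. Free glucose rises modestly and the excess accumulates as glycogen. Some of the saving may come from slower embryo production, which also depends on the symbiont.

Next round, I'll follow Wolbachia load by qPCR alongside both sugars over time, and measure glucose uptake, lactate output and expression of glycolytic and glycogen enzymes. I'll also inhibit glycolysis in otherwise untreated worms, with and without added pyruvate. The model predicts that Wolbachia numbers will fall and pyruvate will partly restore them.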